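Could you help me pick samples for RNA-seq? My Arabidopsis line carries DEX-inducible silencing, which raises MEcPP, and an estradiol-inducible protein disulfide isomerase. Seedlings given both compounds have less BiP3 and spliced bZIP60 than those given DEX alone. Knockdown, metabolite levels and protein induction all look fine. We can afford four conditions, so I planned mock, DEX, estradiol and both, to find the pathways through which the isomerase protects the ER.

Put the parental silencing line, given both inducers, into the design, even though you lose the unstressed samples. Estradiol can lower your markers without the isomerase construct while leaving knockdown and MEcPP intact, so protection is still unproven. Evidence for this is limited, so check by qPCR before sequencing.

Give both lines DEX, with estradiol or vehicle, in one replicated run. Using Ct(reference) − Ct(marker), subtract the parent's estradiol response from the isomerase line's. If a difference remains, sequence those four groups and select genes by their genotype × estradiol interaction.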